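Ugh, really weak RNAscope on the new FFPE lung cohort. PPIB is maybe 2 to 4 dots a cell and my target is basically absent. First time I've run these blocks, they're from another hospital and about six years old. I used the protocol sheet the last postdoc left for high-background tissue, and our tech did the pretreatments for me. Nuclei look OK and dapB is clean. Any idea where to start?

Start by asking your tech exactly what was done. A sheet for high-background tissue may include alkaline peroxide bleaching before hybridization, which probably damages RNA while sparing nuclei. If so, drop it from pretreatment but keep the kit's peroxide step. If background needs it, use TrueBlack after staining or, with tyramide detection, bleach between AMP 3 and the first HRP. The assembled amplifiers tolerate it better, but check PPIB against an unbleached section.

Otherwise, suspect overfixation or RNA decay in the blocks. Run PPIB and dapB on fresh cuts, comparing the sheet against the standard kit protocol, alongside a known good block.

If standard treatment rescues PPIB, blame the sheet. If only the cohort stays weak, try 30 minutes of retrieval and 40 of protease. If everything is weak, check reagents and oven temperature.

Aim for at least four PPIB dots per cell before trusting a negative target, and choose other blocks if you can't get there.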